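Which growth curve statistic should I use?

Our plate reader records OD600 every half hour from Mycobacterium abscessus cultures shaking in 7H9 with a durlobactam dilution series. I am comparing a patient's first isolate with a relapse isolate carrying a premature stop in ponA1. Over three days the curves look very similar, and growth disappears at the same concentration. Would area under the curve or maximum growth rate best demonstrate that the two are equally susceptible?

Neither statistic can establish that, because both describe growth in liquid. Cells lacking PonA1 may keep their usual durlobactam MIC in broth while their MIC on solid medium climbs more than sixteenfold. Reading the wells more often does not change the conditions the cells experience.

Move the comparison to agar. Pour 7H10 into 48-well plates with doubling drug concentrations from about 1 through at least 128 mg/L, plus untreated wells. Spot 15 µL of each isolate and a susceptible control at OD600 0.05. After five days at 37 °C, find the lowest concentration without visible growth, following a rule for haze that you fixed beforehand. A relapse MIC at least four times the original, confirmed in a separate experiment, indicates reduced susceptibility as a working definition.

The reason for the discrepancy is unsettled, and medium and incubation time may contribute. Evidence beyond one laboratory lineage is lacking, so your agar run is the real check. Until then, treat the stop codon as grounds to suspect resistance.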